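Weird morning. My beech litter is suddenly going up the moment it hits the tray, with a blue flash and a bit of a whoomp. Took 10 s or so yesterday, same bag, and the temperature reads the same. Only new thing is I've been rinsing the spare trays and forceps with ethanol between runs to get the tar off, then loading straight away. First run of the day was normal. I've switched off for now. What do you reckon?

That's almost certainly ethanol left on the trays or forceps. Its vapour ignites with just that blue flash and whoomp, and the first run was normal because nothing had been rinsed yet. You were right to switch off, as the flame can travel back to a wet tray or the bottle and is hard to see.

Before you restart:

- Cap the ethanol and move it, along with any rinse waste and used wipes, well away from the rig. Let the area air out with the extraction running.
- Once everything is cold, wash the trays and forceps with detergent and water, then dry them completely, especially rims and joints.
- Discard any litter that touched wet tools, including the top of the bag if the forceps went in there.
- Run two or three fresh samples on clean, dry trays. Times back around 10 s will confirm it. If it still flashes, try an untouched bag, and stop and have the rig checked if that does the same.

Exclude every run after the first rinse and repeat them, even any that looked normal, and log the flash as a near miss.

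Between runs, just scrape or dry wipe the trays and rotate your spares. Save the ethanol for stubborn tar at the end of the day, on cold trays in the fume hood, and let them dry overnight.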